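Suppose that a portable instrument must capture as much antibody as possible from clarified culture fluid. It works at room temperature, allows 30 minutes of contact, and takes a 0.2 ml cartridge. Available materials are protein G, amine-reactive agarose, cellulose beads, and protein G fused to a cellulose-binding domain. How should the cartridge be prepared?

One option spends part of a fixed space on an anchoring protein. An anchor can improve each binder's performance while reducing the number accommodated, probably by covering more surface. Choosing the cellulose fusion for its orientation alone could therefore leave antibody uncaptured.

With streptavidin, amine-coupled agarose can bind twice as much per ml as a dextran-anchored fusion, despite poorer use of each molecule. For protein G on cellulose this is only a suspicion, because the support and coupling density could reverse the order.

Prepare both resins, and express ligand density in nmol per ml of settled beads, using the whole fusion's mass. Overload 0.2 ml of each for 30 minutes, and subtract the antibody in the flow-through and washes from the input. Choose the larger product of density and antibodies per ligand, confirm recovery in the eluate, and load to 80% of capacity.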